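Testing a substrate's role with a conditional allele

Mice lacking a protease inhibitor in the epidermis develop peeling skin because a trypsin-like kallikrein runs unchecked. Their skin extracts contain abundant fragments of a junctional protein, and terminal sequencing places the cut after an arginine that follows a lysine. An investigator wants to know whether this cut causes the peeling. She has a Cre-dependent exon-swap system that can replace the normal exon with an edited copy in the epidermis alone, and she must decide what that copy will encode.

The customary design turns both basic residues into alanine so that the enzyme cannot slip to the lysine. That precaution may add little protection, and it can disable the protein. Skin that fails for lack of a working junctional protein then looks like skin that was never rescued. Restricting the edit to one tissue does not remove this danger.

Change only the mapped P1 arginine, the residue immediately before the cut. Choose glutamine, which has similar bulk but no charge. Keep the lysine unless substantial cleavage persists.

Screen the variant in keratinocytes and discard it if it fails. A pass proves little, because a badly impaired protein can still accumulate, reach junctions and dimerize.

Next, blot inhibitor-deficient skin, since culture can conceal residual cutting. With r as cleaved divided by intact protein on one blot, suppression is (r_disease − r_knockin) / (r_disease − r_healthy). The knock-in sample must also lack the inhibitor.

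The decisive check uses otherwise normal homozygotes. Compare their survival, histology and transepidermal water loss with those of wild-type mice and of substrate and protease knockouts made with the same Cre driver. Resemblance to the substrate knockout disqualifies the allele. Resemblance to the protease knockout suggests that healthy skin needs some cleavage.

Score rescue at an age when the disease is evident but the allele's own defects have not appeared. If peeling persists, delete the protease in the edited disease animals. Recovery without any further fall in cleavage points to another action of the enzyme. Measure substrate abundance too, because protein can be lost without being cut.

This default rests on one protein, and it is unsettled whether the number of substitutions or their identity matters more. A single change may still be partly defective, and several demonstrably used sites may require more changes.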